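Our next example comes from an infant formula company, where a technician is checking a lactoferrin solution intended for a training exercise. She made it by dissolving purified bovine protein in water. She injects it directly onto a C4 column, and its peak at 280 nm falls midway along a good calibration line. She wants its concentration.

She can read the concentration straight from the line. Lactoferrin assays can run low when protein stays associated with food or escapes capture on heparin. Those losses vary between products and laboratories, so when you analyse a formula, you check spike recovery and change the extraction buffer if needed. But notice what went into this instrument: purified protein in water, injected directly. There was no food to retain it and no cleanup to lose it. Her sample took the same route as her standards, so ordinary external calibration is appropriate.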